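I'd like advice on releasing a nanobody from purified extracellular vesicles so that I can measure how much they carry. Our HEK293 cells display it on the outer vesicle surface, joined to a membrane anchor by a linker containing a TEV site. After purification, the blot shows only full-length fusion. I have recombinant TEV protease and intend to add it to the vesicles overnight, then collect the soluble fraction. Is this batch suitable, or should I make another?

Your batch is suitable, and intact fusion is what you should see at this stage.

An uncleaved preparation is a problem when cargo inside the vesicle depends on a self-cleaving linker, such as NS3-based TimeSTAMP. That linker releases essentially nothing more after isolation, so the vesicles need to be produced without its inhibitor. Your cleavage site faces the buffer, and you are supplying active enzyme yourself. An ordinary digest after purification is the right approach.

Split the preparation into aliquots with equal particle numbers. Add TEV protease to one at the supplier's recommended ratio in detergent-free buffer, and give the other buffer alone. Incubate both overnight at 4 °C. Avoid strong reducing conditions if you need to preserve the nanobody's disulfide bond.

Separate the vesicles from soluble protein, then blot both fractions beside known amounts of nanobody. The fusion should fade as soluble nanobody appears, while the mock digest stays intact. If much fusion remains, add more enzyme or extend the digest. Divide the released amount by the input particle count.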